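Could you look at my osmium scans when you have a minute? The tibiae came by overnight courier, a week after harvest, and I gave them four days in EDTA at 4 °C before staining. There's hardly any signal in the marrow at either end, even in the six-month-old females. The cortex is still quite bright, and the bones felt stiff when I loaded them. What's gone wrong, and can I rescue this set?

The bones are almost certainly under-decalcified. Stiffness and a bright cortex mean mineral remains, which keeps osmium out of the marrow. Mouse tibiae need about two weeks in cold EDTA, and yours are probably rescuable.

1. Wash two bones well and return them to 14% EDTA, pH 7.4, at 4 °C. Use at least 20 volumes, with rocking and changes every two days. Collect all solutions as osmium waste.
2. After 10 to 14 days, check that they bend easily and the cortex has faded on a quick scan. If not, give them another week.
3. Wash, then restain in 1% osmium tetroxide with 2.5% potassium dichromate for 48 hours at room temperature in the hood.
4. Wash and rescan. The marrow below the tibia-fibula junction should be solidly bright in your six-month-old females. If so, process the rest.

Include a freshly fixed, fully decalcified adult tibia in that run. If it also fails, replace the osmium. If only the shipped bones fail, suspect the week before delivery, and ask the sender now how they were kept, since ethanol can extract fat and unfixed marrow degrades.

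If they were fixed but still won't stain, fall back on paraffin sections with H&E, where adipocyte outlines remain measurable even after the lipid has gone.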